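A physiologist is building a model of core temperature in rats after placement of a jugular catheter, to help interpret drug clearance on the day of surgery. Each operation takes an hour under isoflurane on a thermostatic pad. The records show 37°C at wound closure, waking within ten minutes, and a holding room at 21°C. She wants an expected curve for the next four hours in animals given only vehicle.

First, remove the pad's contribution from the heat balance while leaving the rat's regulation impaired. Write

C × dT/dt = M + P − k × (T − A),

where C is body heat capacity, T is core temperature, M is metabolic heat, P is pad heat, k is thermal conductance and A is air temperature.

1. During surgery, isoflurane lowers M and raises k by dilating skin vessels. The reading stays at 37°C because P fills the deficit.
2. In the cage, P becomes zero and T − A is 16°C. A flat prediction requires M and k to recover immediately, but their recovery can lag well behind waking. Temperature therefore falls, even with vehicle alone.
3. The minimum occurs when M again equals k × (T − A), after which the rat rewarms.

As a working curve, draw a trough near 34.5°C around 45 minutes after waking, followed by a climb lasting a few hours. Averaging staggered troughs makes the group curve shallower.

These values rest on limited evidence in one strain. Calibrate them with implanted loggers read every five minutes and a thermometer beside the cages.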